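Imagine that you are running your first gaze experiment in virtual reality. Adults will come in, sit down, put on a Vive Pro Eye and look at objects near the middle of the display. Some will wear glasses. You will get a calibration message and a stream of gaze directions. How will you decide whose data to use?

You will be tempted to let the message decide, and to blame failures on the prescription. But look inside the headset. At the bottom are rubber flaps, and glasses tend to fold them over the tracker's illuminators. Asking "Can you see clearly?" won't settle it, because the view is only sometimes blocked. Lenses also fog, especially in the cold.

So warm the headset until the lenses stay clear, and fold those flaps down. If calibration fails, check both, refit and go again. It generally succeeds. We know this from informal experience, and simply reseating the headset may deserve the credit.

Now, is a pass enough? No. People in glasses still give less accurate, noisier data, with errors of five degrees or more about ten times as often. In every session, present head-fixed targets across your stimulus positions and depths. Throw away the first half second of each and analyze the next second. Mean angular error gives accuracy, and its standard deviation gives precision. If you can tell your objects apart, proceed. If you can't, refit and measure again.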